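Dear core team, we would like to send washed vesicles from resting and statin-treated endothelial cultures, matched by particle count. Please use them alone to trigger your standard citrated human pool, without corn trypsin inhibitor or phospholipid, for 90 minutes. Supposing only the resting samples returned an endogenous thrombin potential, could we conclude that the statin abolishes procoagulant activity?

Dear colleagues, you could not, because that number exists only for reactions that finish in time. When a marginal signal must overcome an inhibitor, a modest weakening can push completion past the deadline. Here the opposition is plasma's tissue factor pathway inhibitor (TFPI), and a small drug effect could pass for abolition.

Healthy-donor vesicles often give incomplete, irreproducible curves despite both your omissions, unless TFPI is neutralised. Cultured vesicles may be stronger, so we propose a pilot. We would collect a pool in low-contact-activation citrate tubes, since tube-derived activation could raise the blank once inhibition is lifted. Half would receive inhibitory anti-TFPI antibodies at 100 µg/mL for 15 minutes at 37°C. If your statin samples then give complete curves over flat blanks, their activity was never abolished, and we should compare both groups in that treated plasma.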